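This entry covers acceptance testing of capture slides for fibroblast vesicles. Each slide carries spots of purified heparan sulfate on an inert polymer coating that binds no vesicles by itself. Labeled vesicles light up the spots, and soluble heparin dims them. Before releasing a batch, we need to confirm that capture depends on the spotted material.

1. Identify what lies underneath. On fibroblasts, removing heparan sulfate can double vesicle binding despite heparin inhibition, although reports conflict and each cell system needs testing. These slides offer no alternative sites, so run the ordinary loss-of-signal test.
2. Set exposure on untreated spots, because they will be brightest.
3. Apply heparinase or buffer to paired spots, rinse, and add equal vesicle doses, so that only digestion differs.
4. Wash, image, and divide digested by mock signal after background subtraction. Accept a ratio near zero, which shows that capture requires the spotted sugar.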